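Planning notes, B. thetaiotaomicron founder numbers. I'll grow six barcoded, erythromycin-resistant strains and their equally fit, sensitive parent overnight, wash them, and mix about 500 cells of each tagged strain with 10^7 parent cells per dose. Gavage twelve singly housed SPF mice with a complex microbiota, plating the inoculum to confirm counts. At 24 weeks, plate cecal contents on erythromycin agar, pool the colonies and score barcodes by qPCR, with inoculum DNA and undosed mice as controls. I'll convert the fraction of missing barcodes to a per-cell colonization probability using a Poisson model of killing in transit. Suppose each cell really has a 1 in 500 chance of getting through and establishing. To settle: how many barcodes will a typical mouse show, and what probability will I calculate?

A typical mouse will probably show no barcodes, and my calculated probability will be far below 1 in 500, possibly zero.

Entry alone gives one founder per barcode on average, so 37% would be missing and about four of six present. But those six or so tagged founders sit among roughly 20,000 untagged ones. Would they last 24 weeks? That is roughly a thousand generations in a huge population, ample time for mutants with advantages of a few percent to arise and sweep. Equal starting fitness does not prevent this. With tags making up only 0.03% of the population, the winners will almost always be untagged and will drive the barcodes towards extinction.

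The model would count all that later loss as killing in transit. If just one of the 72 barcode calls were positive, I would calculate −ln(71/72)/500, or about 1 in 36,000.

I will sample at about 48 hours instead, when I should recover about four barcodes per mouse and an estimate near 1 in 500.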